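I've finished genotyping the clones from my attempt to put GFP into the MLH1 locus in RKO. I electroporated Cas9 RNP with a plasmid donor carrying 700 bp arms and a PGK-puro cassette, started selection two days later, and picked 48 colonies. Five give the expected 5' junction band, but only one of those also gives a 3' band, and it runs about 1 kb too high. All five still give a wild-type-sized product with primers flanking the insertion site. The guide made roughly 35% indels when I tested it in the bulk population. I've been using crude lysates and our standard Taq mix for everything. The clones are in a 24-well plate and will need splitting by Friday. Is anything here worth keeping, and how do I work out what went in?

Keep all five for now, though none is yet a confirmed knock-in. The clone with both junctions is your best bet. When you split on Friday, freeze a vial of each and make column-purified DNA.

First check that your predicted 3' size includes PGK-puro, which could explain roughly 1 kb. If it does, you probably have correct 5' recombination with end joining at the 3' side, bringing in duplicated arm or backbone. The other four may carry larger insertions, or Taq may simply be failing on crude lysate across GC-rich PGK. The wild-type-sized band could be an untargeted allele or mixed cells, so sequence it for indels.

Repeat both junctions using a long-range polymerase with GC buffer, genomic primers outside the arms, and parental DNA spiked with donor as a negative control. Sequencing the oversized band is your quickest answer. Then run a backbone PCR and nanopore sequence a product spanning the insertion, gel-purified because the short allele will dominate. GFP copy number by ddPCR will reveal extra integrations.

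A heterozygote with intact GFP and a downstream duplication may serve as a reporter after subcloning. Otherwise, repeat with a better guide and a linear donor. Don't discard clones for being dark, because MLH1 is methylated and silent in RKO. Test them with 1 µM decitabine for three days.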